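When part of a model is fixed wrongly, the remaining parameters inherit the mistake. Simulators fitting smooth free energy curves sometimes set the noise equal to sampling error alone. With no allowance for the model's own imperfections, the fit shortens its smoothness scale and chases meaningless wiggles.

Geneticists dating a population's spread often allow just one expansion. If there were two, the estimated date follows whichever left the stronger signal at each site. Places with the same history receive different dates, and the fit test can pass them all. In each field, an assumption resurfaces as a finding.

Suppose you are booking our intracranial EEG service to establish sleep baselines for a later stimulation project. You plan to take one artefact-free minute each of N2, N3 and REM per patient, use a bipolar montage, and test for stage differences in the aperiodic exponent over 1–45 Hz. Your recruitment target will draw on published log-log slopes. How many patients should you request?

Your target borrows an effect from a constrained model, so it may include variation that had nowhere else to go. A line forbids a bend, much as the other models forbade extra noise or a second expansion. Slope, like smoothness or date, then compensates: it steepens as the bend moves lower. You would expect a large exponent difference, recruit accordingly, and risk concluding from a better model that the stages are alike.

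Once that bend, the knee, is fitted, exponents barely separate N2, N3 and REM. Power the project on knee frequency. Provisional standardised effects are about 1.7–2.1 for N3 against the others and an uncertain 0.9 for REM against N2, compared with 0.1 for the exponent. These describe brain regions, so shrink them for patient-level tests. Calculate your request from the smallest knee contrast that you need, and prespecify an equivalence margin for the exponent.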